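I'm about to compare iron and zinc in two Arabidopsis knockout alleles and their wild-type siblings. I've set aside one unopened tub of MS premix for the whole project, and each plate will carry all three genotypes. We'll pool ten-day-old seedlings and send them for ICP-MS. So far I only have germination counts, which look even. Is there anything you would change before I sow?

Make your baseline MS from individual salts, then add citrate separately at 0, 50 and 100 µM, matching the pH at 5.7. Standard MS has no citrate, but premixes can, and one contains 50 µM. It can lower seedling iron and shift zinc in one genotype more than another, which a common tub or plate cannot correct. Sow every genotype at each level, compare knockout-to-wild-type ratios and test the genotype-by-citrate interaction. The evidence is still slim, so this is your own check. Call any difference that needs citrate a conditional phenotype.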